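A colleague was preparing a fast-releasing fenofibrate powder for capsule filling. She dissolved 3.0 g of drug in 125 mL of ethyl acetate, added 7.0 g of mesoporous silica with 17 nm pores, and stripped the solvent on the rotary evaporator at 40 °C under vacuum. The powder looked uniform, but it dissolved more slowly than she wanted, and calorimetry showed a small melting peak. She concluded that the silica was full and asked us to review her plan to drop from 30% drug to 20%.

She should change the evaporation temperature before giving up any loading. Pores of this size can usually accommodate 30% fenofibrate, but evaporation at 40 °C tends to leave some crystals and markedly slow the release. The likely, though unproven, reason is that a cool solution saturates before the drug has been adsorbed, whereas hot solvent keeps it dissolved while it enters the pores.

We recommend repeating the same recipe with the evaporator vented, rotating at about 50 rpm and boiling off the ethyl acetate at 77 °C. Warming the bath with the pump running will not do, because pressure sets the temperature of the boiling liquid. Once no liquid is visible, she should dry below 10 mbar for 30 minutes and check residual solvent.

She should then compare both powders by two-hour non-sink dissolution, and examine fresh and stored samples by calorimetry and X-ray diffraction, which can detect traces that calorimetry misses. A lower loading becomes sensible if the hot batch still releases slowly or recrystallizes in storage.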